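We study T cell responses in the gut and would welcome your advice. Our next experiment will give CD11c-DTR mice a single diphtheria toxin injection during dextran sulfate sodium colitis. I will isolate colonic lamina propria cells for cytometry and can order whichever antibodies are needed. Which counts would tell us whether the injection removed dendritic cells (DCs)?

Split the MHCII+CD11c+ gate into XCR1+ cDC1s, cDC2s (staining CD11b and Mgl2) and CD64+ DCs, after excluding MerTK+ macrophages. Compare numbers and proportions with toxin-injected wild types receiving the same colitis treatment. A total alone can mislead: with daily dosing in fungal allergic lung, extra CD64+ DCs offset the conventional DCs lost. Whether colon or a single dose behaves that way is not established, so let your subset counts settle it. If the conventional subsets drop, treat the injection as effective, whatever the total, and report any CD64+ gain alongside.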